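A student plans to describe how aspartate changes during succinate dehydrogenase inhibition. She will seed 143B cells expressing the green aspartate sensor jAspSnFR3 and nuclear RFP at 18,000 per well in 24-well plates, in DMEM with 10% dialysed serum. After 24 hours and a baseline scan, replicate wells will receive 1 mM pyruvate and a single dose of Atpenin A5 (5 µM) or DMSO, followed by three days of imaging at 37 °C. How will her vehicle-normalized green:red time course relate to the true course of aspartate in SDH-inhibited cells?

Her curve should follow the direction and timing of the true aspartate changes relative to vehicle. The sensor binds aspartate reversibly and responds much faster than the pool changes, while the red signal corrects for differences in expression. Its response is saturable, however, so halving the ratio does not mean that aspartate has halved.

With a single dose over three days, one might wonder whether a late rise would just be Atpenin A5 wearing off. But it inhibits SDH at low nanomolar concentrations, so 5 µM is roughly a hundred- to a thousandfold excess. Even if its half-life were only a day, about 0.6 µM would remain at the end, still ample allowing for some binding to serum. Nearly all of the drug would have to disappear to release the enzyme.

She should see an early fall as aspartate synthesis through the oxidative TCA cycle stops. Any later plateau or rebound can be read as a shift in aspartate supply and consumption in cells whose SDH is still inhibited.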